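Anyone steering an enzyme to erase an RNA methyl mark would naturally assume that the guide can sit beside the mark, since established editors allow it. Yet an editor carrying only the catalytic domain of ALKBH5 can fail unless its guide covers the site, possibly because that domain grips RNA weakly.

Someone printing a gelatin-based hydrogel into a particle bath might similarly expect nearly the stiffness of a casting. The print can be an order of magnitude softer, probably because embedded particles melt away. The mechanisms differ, but each expectation preserves a property that the new case has lost.

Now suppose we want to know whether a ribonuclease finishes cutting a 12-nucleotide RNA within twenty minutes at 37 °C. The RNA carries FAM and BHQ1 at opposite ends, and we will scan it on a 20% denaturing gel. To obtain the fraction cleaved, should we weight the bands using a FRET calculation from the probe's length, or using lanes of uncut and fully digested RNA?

Notice that the calculation assumes a component works as it did elsewhere. Whenever that assumption fails, predictions lean toward the familiar case. We expected too much reach from the editor and too much stiffness from the print, and here we may expect too much quenching. We would then mistake a little leftover RNA for a lot, and declare a nearly finished reaction stalled.

Geometry cannot tell you the next fact. BHQ1 can stop doing most of its job during the run, probably through chemical modification. Product may be less than twice as bright as intact probe, although the ratio is known for just one probe.

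So choose the extra lanes. Load equal moles, scan before staining, and divide digested by uncut intensity. Call that f. Multiply each sample's intact band by f, add its product band, and divide the product band by that total.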